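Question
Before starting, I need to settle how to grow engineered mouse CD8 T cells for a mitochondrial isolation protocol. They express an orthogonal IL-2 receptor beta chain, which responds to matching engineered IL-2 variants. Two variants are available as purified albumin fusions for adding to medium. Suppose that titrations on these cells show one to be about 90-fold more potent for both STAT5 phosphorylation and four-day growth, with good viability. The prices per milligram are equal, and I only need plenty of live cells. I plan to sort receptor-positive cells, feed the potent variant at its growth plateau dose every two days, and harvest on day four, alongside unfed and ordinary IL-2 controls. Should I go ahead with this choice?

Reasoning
My choice depends on the potent variant actually delivering plenty of live cells. If I had only the STAT5 result, I would wonder whether a brief signal translated into sustained expansion. But the titration covers four-day growth and viability in these same cells, which is the outcome and the interval I need.

What I haven't explicitly measured is whether the advantage carries over to a preparative culture. Suppose it doesn't. A tightly binding cytokine given at a low concentration could be internalised and used up by a dense population, leaving the cells short between feeds. That is possible, but I am dosing at the growth plateau and replenishing after two days, and consumption was already operating during the growth titration. The weaker variant would need roughly ninety times as much protein for the same effect at the same price per milligram. Even appreciable depletion would be very unlikely to make it the better purchase.

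Could the potency come at the expense of selectivity? From what I know of orthogonal IL-2 systems, some variants retain activity on the ordinary receptor. That would matter if I were relying on the cytokine to enrich engineered cells from a mixture, or dosing an animal. Here I am sorting receptor-positive cells first, and any signal through their native receptors would still help them grow.

Strong IL-2 signalling can also alter differentiation and mitochondrial content, which gives me brief pause given where these cells are going. Yet I am producing starting material, with no claim about a resting metabolic state. Greater potency also means that less protein reaches the plateau, and need not mean a stronger signal once there. Death from overstimulation is hard to square with the good viability already seen, and my unfed and ordinary IL-2 cultures will help distinguish poor cells from inactive cytokine if the yield disappoints.

None of these objections holds up well enough to change anything, and I am confident in the choice. I will sort, feed the potent variant at its plateau dose every two days, and harvest on day four as planned.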